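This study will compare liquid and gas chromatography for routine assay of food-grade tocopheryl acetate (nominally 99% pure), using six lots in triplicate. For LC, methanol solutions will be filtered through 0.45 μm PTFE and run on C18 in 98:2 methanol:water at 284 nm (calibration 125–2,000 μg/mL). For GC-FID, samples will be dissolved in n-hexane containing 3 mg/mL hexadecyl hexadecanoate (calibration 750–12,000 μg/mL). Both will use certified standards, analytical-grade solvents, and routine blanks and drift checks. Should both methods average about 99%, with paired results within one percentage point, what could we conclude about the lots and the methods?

Agreement could mislead if something co-eluted with tocopheryl acetate and inflated both results. At working concentrations of roughly 1 mg/mL for LC and 5 mg/mL for GC, a one-point bias requires interference equivalent to 10 and 50 μg/mL of analyte. That is far above plausible background at one retention time from analytical-grade solvents or PTFE, and blanks would reveal it. The sample itself offers only about 1% of other material. Related impurities might contribute a few tenths of a point, but a larger shared error would require them to co-elute in two different separations and respond similarly in two different detectors.

Saturation is the other possibility, since the concentrations are high. Tocopheryl acetate absorbs weakly, at roughly 4.5 absorbance units per mg/mL over 1 cm. A typical 10 μL injection of the top standard, spread over roughly 0.3–0.5 mL, would peak around 0.2–0.3 absorbance units, comfortably within the linear range. In GC, 1 μL of the top standard contains 12 μg, and a typical split of 50:1 to 100:1 delivers about 120–240 ng, which suits the FID and an ordinary capillary column. The internal standard is present in a comparable amount, and meaningful overload would show in peak shape or calibration.

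The straightforward conclusion would therefore hold: the six lots contain about 99% tocopheryl acetate, consistent with their nominal purity, and the methods agree within one percentage point on this material. Either is suitable for routine assay where that difference is acceptable against the specification, so the choice can rest on cost, throughput and equipment. The mean paired difference and limits of agreement should be reported. The conclusion covers total tocopheryl acetate in the nearly pure ingredient, since neither method establishes its full stereoisomer composition and fortified foods were not tested.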